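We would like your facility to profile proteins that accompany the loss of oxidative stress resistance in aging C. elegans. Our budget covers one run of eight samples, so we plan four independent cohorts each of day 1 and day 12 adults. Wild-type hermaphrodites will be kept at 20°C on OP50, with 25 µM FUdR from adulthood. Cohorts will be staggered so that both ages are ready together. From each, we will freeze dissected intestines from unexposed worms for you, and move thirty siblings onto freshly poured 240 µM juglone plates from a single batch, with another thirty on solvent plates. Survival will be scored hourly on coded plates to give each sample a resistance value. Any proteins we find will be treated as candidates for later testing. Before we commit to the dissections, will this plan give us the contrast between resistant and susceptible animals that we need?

The contrast depends on day 12 animals dying sooner on juglone than day 1 animals, and several possible distortions are already handled. Juglone decays in agar, but testing both ages together on one fresh batch gives them the same external exposure. Solvent plates will reveal deaths from frailty or handling, and coding limits scoring bias, even though old worms are recognizable. Because the intestines come from unexposed siblings, their proteins will not reflect poisoning.

Equal concentration in the plate, however, does not guarantee an equal dose in the worm. Aging weakens inducible detoxification, but it also slows pharyngeal pumping severely by day 12. To the extent that juglone enters by mouth, young adults may swallow much more of it. Entry through the cuticle, and the tendency of young worms to stop feeding on noxious food, could narrow that gap, but nothing in the plan establishes by how much. Since the plates lose potency, an animal that takes up little in the first hours may escape much of the dose altogether. Prolonged FUdR treatment, which can increase stress resistance, could also favor the older group.

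Old worms could therefore have more vulnerable tissues and still survive as long as young ones, or longer. Their intestines would nevertheless differ in many proteins, simply because of age. The only affordable run would then yield a convincing list attached to resistance values that are flat, reversed or largely a measure of feeding. Treating the proteins as candidates would not help, since they would have been selected against the wrong phenotype.

The expected ordering may well hold, but it is too uncertain to stake the budget on. The dissections should wait for a survival pilot of both ages under exactly these conditions, using independent cohorts, with pumping counted on the juglone plates. That costs two to three weeks. If old animals clearly die sooner despite feeding no more, the eight samples can proceed as designed. Otherwise, this assay cannot justify calling them the susceptible group.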